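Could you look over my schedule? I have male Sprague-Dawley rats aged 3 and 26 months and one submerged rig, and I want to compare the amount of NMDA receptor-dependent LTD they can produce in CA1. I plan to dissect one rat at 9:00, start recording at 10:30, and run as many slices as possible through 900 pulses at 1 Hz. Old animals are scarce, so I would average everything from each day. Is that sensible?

Move your main trains to between 14:00 and 16:00, which is 5–7 hours after dissection. Slices acquire their full LTD over hours, and old ones get there later. Daily averages would blend unresponsive morning slices, a temporary age gap around 13:00, and the plateau you actually want.

Hold the tissue at 28–30°C in carbogenated recording solution with 2.5 mM calcium and 1.5 mM magnesium. Record at 25–28°C, allowing at least 10 minutes each for settling and baseline. Expect about two slices in the window, and use the same slots for both ages. Compute LTD as 100 × (1 − slope 30–40 minutes post-train / baseline slope).

These hours come from just one laboratory, so use your first rats to sample the whole day and check that LTD has stopped rising in both groups. Test age by time with slices nested within animals, and confirm blockade by 80 µM D-APV. Keep a separately reported 3–5 hour set too, since late measurements might conceal a real effect of aging.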